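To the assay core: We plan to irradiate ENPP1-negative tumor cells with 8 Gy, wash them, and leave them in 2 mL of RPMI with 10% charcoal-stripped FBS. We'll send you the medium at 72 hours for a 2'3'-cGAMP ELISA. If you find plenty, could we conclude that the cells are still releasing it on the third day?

Reply: That reading needs something to be erasing the earlier signal, and your only candidate is a processed supplement. Such a supplement needn't keep every activity of its source, even when the processing is aimed at something else entirely.

Ordinary FBS would keep destroying cGAMP, so what you found would be fairly recent. If yours doesn't, an early burst could linger and be mistaken for sustained release.

Although stripping targets small molecules, one commercial stripped FBS is reported not to hydrolyze cGAMP, and the reason is unknown. Without cellular ENPP1, expect most cGAMP to carry over from one day into the next. To date the release, wash parallel wells at 48 hours, add fresh medium and collect at 72. Also send cell-free medium spiked at 100 ng/mL, sampled at zero and 20 hours. Recovery should be nearly complete if your lot behaves the same way.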